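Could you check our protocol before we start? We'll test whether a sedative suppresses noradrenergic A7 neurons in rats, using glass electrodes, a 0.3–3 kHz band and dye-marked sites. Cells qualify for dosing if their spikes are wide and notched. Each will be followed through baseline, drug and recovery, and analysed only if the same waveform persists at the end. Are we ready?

Electrode drift can mimic suppression, but your recovery requirement deals with that. I'm more concerned that entry depends on matching an archetype, which silently excludes valid cases that look different. Drug modellers who keep only receptor models reproducing a known binding pose can discard their best screening model without ever trying it.

Your equivalent is the wide, notched spike. Many putative noradrenergic A7 cells have no notch, and width separates them poorly from their neighbours, so you could report a minority's drug response as the whole group's.

Before starting, replace that criterion with one that detects a trough arriving late for the length of the first phase. On each baseline average, divide onset-to-trough time (D3) by onset-to-zero-crossing time (D2). Dose cells above about 1.7, checking this working cutoff against your own distribution, and call them putative noradrenergic if their marks fall among tyrosine hydroxylase-positive neurons.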